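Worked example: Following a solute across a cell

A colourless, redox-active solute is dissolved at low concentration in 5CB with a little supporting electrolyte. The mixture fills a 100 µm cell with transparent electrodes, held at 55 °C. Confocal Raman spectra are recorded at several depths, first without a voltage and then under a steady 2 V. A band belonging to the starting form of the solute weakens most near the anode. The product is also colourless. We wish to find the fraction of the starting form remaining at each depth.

An off/on Raman ratio contains both the molecular change and any change in how light is focused and collected. In a nematic cell, the field turns the aligned molecules and alters the refractive index, so the optical contribution varies with depth. Each spectrum must then be divided by a polarisation-insensitive band of the liquid crystal before depths are compared.

Here, however, the cell is at 55 °C, about twenty degrees above the clearing point of 5CB. The liquid is isotropic and has no director to switch, and 2 V induces negligible alignment. Converting a dilute, colourless solute into a colourless product also leaves refraction and absorption essentially unchanged. The microscope therefore samples the same volume with the same efficiency in both measurements.

The ordinary ratio is sufficient. Subtract the baseline, integrate the solute band, and calculate the remaining fraction as f = I_on/I_off at each depth, using equal laser power and exposure. Fixed losses with depth cancel. Estimate the uncertainty from repeat spectra, and read the lower values near the anode as real depletion.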